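A mouse geneticist naturally assumes that a gene tagged for later deletion works until it is deleted. In one Atf4 line, however, the inserted tag spoils the gene's RNA splicing. Control mice already lack the protein, so removing the gene appears to have no consequence.

An immunologist likewise expects no directed movement when equal attractant is added inside and outside a collagen droplet. Yet cells can creep outward, perhaps because collagen captures some attractant. Subtracting this control then discounts real migration. In each case, the reference has already moved toward the result being sought.

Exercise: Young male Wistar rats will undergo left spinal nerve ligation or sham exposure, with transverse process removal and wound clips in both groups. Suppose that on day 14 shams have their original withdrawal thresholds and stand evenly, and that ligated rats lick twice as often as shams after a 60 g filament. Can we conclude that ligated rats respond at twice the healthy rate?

Solution: The denominator comes from manipulated animals, and any response caused by that manipulation reduces the ratio. Surgical exposure corresponds to the genetic tag or the uniform attractant. If it increases licking, "twice" understates the departure from health.

The recovery tests don't exclude this. Two weeks after sham surgery, the operated-side paw can remain hyperalgesic, overreacting to painful forces, although threshold and weight bearing are normal. This isn't seen in every laboratory, so it must be checked locally.

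Test both groups and age-matched naive rats before surgery and on day 14. Apply filaments from 0.008 to 100 g five times each, scoring 0 for nothing, 1 for contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting. Find the area above a mean score of 1.2, between the preoperative threshold and 100 g. Claim recovery only if the confidence interval excludes a meaningfully greater increase in shams than in naive rats.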